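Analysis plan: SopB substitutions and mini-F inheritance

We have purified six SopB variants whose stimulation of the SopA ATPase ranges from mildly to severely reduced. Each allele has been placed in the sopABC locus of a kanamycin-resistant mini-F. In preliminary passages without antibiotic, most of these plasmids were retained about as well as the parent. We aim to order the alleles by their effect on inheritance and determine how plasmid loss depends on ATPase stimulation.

Rationale. The existing constructs cannot settle this question, because partition genes expressed beside their centromere can mask substantial defects, even with a constitutive promoter. Our main comparison will therefore supply the proteins from another plasmid. In mini-F, this can enlarge effects of a few fold to hundreds of fold. The evidence covers few alleles, and both the site of synthesis and protein abundance may contribute.

Constructs. The test mini-F will retain sopC but lack sopA, sopB and any killing system. Each complete sopAB operon will be expressed from a lac promoter on a pSC101 vector, initially in a host without Lac repressor in minimal glycerol medium.

Calibration. We will run wild type and empty vector first, adjusting expression until wild type fully stabilizes the test plasmid. Matching native protein levels is not the goal, since that can narrow the assay window.

Measurement. Independent cultures will be grown with selection only for the supply vector, and unstable strains will be sampled within ten generations. Loss per generation will be L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction carrying the test plasmid and n counts generations. We will also measure L for every native-locus construct.

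Analysis. For both layouts, we will report L(mutant)/L(wild type) beside the partition-free ceiling, and plot loss against wild-type stimulation divided by mutant stimulation.

Controls. Attributing loss to weak stimulation will require similar protein levels and copy numbers across alleles, with intact DNA binding, SopA binding and self-association. We will also image labelled plasmids, reading fewer, brighter foci at unchanged copy number as clustering.

Interpretation. Native-locus rates will show what the natural arrangement tolerates. Two-plasmid rates will rank alleles under sensitized conditions and will not be presented as natural rates. Neither will define a minimum activity in cells, where deficits may differ from those in vitro.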